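**Infer the noise when you learn a free energy kernel**

In peptide–membrane umbrella sampling, learning a Gaussian process kernel with noise fixed from simulation statistics collapses the length scale and spoils the profile. Expect roughly six times the error and twice the uncertainty you get by inferring the noise, so infer it.

Inferred noise exceeds the simulation estimates. The likely reason for the collapse is that sampling variances omit model mismatch, leaving the kernel to chase residuals, though underestimated or correlated sampling error could also be responsible. The fix applies either way.

1. Build the joint value and derivative covariance K from k = w² exp[−(x−x′)²/(2ℓ²)].
2. Set C = K + blockdiag(σf²I, σd²I), plus 10⁻⁸ diagonal jitter. Histogram free energies share σf, and mean forces share σd.
3. Place priors on the logarithms of ℓ, w, σf and σd. Try broad normals scaled to your window spacing, energies and forces first, allowing noise well above sampling error.
4. Marginalize window offsets using P = C⁻¹ − C⁻¹H(HᵀC⁻¹H)⁻¹HᵀC⁻¹, where H indicates each histogram value's window and is zero for forces.
5. For observations y, add the log priors to the leave-one-out score, ½Σᵢ[ln Pᵢᵢ − (Py)ᵢ²/Pᵢᵢ].
6. Run the No-U-Turn sampler with four dispersed chains, 500 warmup steps and 1,000 draws. Require R̂ below 1.01, effective sample sizes above 200 and no persistent divergences.
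7. Average the profiles over draws. Their total covariance is the average conditional covariance plus the covariance of the conditional means.
8. Inspect ℓ for multiple modes or values far below the window spacing. Confirm that uncertainty grows when you remove data.

In one dimension, parameter sampling takes minutes and makes overconfident fits about half as common as optimizing does, helping most with sparse data. Error bars still tend to be too small.

Fixed noise remains accurate with a preset kernel and ample data, but expect error bars that barely respond to added data, whereas this recipe's shrink. That is not a like-for-like comparison, because kernel learning and parameter sampling could also explain the difference.

The collapse and rescue hold for nonaarginine at a lipid bilayer in one dimension, with this kernel, diagonal noise and leave-one-out scoring. The recipe's error bars also respond to data in phenol–membrane metadynamics and two-dimensional alanine dipeptide umbrella sampling.

Before learning a kernel with fixed noise in other setups, even with block-averaged variances, fit with fixed and inferred noise, changing nothing else, and compare length scales and agreement with a well-sampled weighted histogram profile. Keep fixed noise only if the fits agree without collapsing.

By default, infer both noise terms with the kernel and sample all four parameters.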